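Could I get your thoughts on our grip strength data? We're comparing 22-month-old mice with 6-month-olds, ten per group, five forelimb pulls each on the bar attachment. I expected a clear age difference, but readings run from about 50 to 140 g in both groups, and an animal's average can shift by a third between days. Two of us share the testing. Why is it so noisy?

My best bet is pulling technique, particularly with two testers. Grip readings depend heavily on speed, angle and how the mouse catches the bar, and real strength doesn't shift by a third between days.

- Tester differences come first. Sort your existing data by operator, then have both of you test the same six mice in balanced order. A consistent offset confirms it, and the fix is one tester for the study.
- Inconsistent pulls give scatter within a session. Keep the torso horizontal and draw the tail base back slowly and steadily. Reject pulls with one paw, hindpaw contact or a jerk, using rules agreed beforehand.
- Fatigue or lost interest shows as a decline across the five pulls. Rest the mice a minute between pulls, and familiarise them on two earlier days.
- The meter is quick to exclude. Check it with a 100 g weight, tighten the bar, and confirm it is zeroed in peak tension mode.

Then retest at the same time on three days, averaging valid pulls to give one value per mouse. Report body weight alongside force, since heavier old mice can pull similar absolute forces while being weaker for their size. If the bar remains erratic, try a grid, which mice often grasp more reliably. I wouldn't conclude anything about age from the current data.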